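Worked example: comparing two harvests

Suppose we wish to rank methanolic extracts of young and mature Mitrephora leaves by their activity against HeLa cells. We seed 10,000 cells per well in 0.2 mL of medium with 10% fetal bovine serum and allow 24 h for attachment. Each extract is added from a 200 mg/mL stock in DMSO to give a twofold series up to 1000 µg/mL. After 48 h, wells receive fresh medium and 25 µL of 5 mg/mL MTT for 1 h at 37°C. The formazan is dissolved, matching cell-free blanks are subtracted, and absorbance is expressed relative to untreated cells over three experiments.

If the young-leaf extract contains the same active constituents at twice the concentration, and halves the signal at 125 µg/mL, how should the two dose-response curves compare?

If this ranking went wrong despite good controls, the first place to look would be DMSO, since neither untreated cells nor cell-free blanks reveal solvent toxicity. Your top dose contains 0.5%, which might modestly slow HeLa growth over 48 h. However, the comparison is decided at 125 and 250 µg/mL, where DMSO is only about 0.06% and 0.13%. That small difference would have to cause substantial inhibition to distort the ranking, and HeLa cells ordinarily tolerate both levels well. A matched vehicle series would mainly refine the top of the curves.

Plant pigments and phenolics that reduce MTT could also make wells appear more viable. You remove most of these by changing the medium before adding MTT, and your matching blanks account for residue on the plastic. Material retained by cells escapes that correction, but it is unlikely to rival the formazan made by half a well of active cells.

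You should therefore expect curves of essentially the same shape on a logarithmic dose axis, with the young-leaf curve shifted left by one twofold dilution, or about 0.3 log units. The mature-leaf extract should halve the signal at about 250 µg/mL, and any dose of it should match half that dose of young-leaf extract. Both should approach the same lower plateau if the range extends far enough. The young-leaf extract is twice as potent per unit mass at reducing the MTT signal.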